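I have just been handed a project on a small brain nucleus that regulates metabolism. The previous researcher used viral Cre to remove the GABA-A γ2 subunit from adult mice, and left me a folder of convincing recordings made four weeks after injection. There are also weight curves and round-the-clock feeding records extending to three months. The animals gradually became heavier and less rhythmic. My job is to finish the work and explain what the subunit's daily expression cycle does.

What catches my eye is the two-month gap between the last look at the cells and the last look at the mice. Adult neurons deprived of γ2 can appear simply disinhibited at four weeks and be dying by eight to twelve. More patching would not settle this, since I can only patch survivors. Nor would a healthy developmental knockout, which has had the chance to compensate.

I'll begin by looking up what a lesion of this nucleus does. If it resembles these records, cell loss is a serious candidate.

My priority is then tissue from roughly weeks four, eight and twelve. I need cleaved caspase-3 staining and neuron counts that don't depend on the viral reporter, plus wild types given the same Cre dose in case the vector is harmful. I'll line up early physiology against that time course to see which changes first. Wherever neurons have died, I can't attribute the phenotype specifically to signaling.

Even with healthy cells, deletion wouldn't isolate the daily cycle. For that I want the floxed allele combined with a Rosa26 lox-stop-lox γ2 copy, so Cre switches off the cycling gene and switches on a steady one. I'll inject adults, as an early swap could hide the effect. Before believing any result, I'll require flat, near-normal protein across four times of day, persisting inhibitory currents with no day–night difference, and survival to the final measurement.

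That leaves whether average activity or the ability to respond matters. I'll hold activity low with Kir2.1 and high with NaChBac in separate mice, check survival in both, and compare c-Fos after fasting and two hours of refeeding. If both lose the response and gain weight, responsiveness is the better explanation.

I shouldn't assume death either. Chronic excitation doesn't always kill, excitotoxicity is only an inference, and the evidence is largely qualitative, from one subunit in one nucleus. My own sections will have to decide.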